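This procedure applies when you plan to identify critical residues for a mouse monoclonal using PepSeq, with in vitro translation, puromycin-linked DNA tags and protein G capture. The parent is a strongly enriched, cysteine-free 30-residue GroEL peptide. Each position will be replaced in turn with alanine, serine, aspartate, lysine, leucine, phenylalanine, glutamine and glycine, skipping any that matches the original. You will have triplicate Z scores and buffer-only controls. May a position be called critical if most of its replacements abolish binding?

Neither the parent nor the replacement panel contains cysteine. Introducing that residue can lower enrichment even outside the epitope in this assay, but no probe here can carry one. Use the standard analysis, with no extra cysteine controls or thiol treatment.

1. Calculate Z scores against the buffer-only controls, because tags differ in abundance.
2. Average the triplicates and check their agreement, so that one failed well cannot decide a call.
3. Confirm that the parent scores well above your binding cutoff, such as a Z of 5, because a weak parent leaves little room to see a loss.
4. Count the replacements below that cutoff at each position, and check that they differ in size, charge and polarity. Varied replacements that agree point to a need for the original residue.
5. Leave isolated drops uncalled, because even flanking changes can move scores widely.
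6. Report a position as critical wherever most of its chemically varied replacements abolish binding.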